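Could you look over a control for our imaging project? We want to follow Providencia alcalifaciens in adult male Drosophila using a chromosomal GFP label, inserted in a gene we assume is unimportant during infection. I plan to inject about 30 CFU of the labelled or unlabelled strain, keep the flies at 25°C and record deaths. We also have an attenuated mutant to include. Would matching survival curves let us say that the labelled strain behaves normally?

Survival curves come from giving each fly a small number of live bacteria and recording when it dies, so each curve describes a strain at one particular dose. Two strains can agree at one dose and differ at another. With one P. alcalifaciens strain, in male D. melanogaster at your temperature, there is a mutant that kills like wild type at about 30 CFU, yet at about 10 CFU kills later and leaves more survivors than wild type does.

That does not show that GFP or your insertion has any cost, but it is a good reason to look. Detecting your attenuated control would only show that the assay sees that particular defect. I would proceed this way.

1. Titrate the unlabelled parent. If 30 CFU kills every fly within three days, try 10 CFU, aiming for around one in twenty alive near day four. Reduce it again if none survive.
2. Inject both strains at the original and reduced doses in one session. Use more than 50 flies in each group, and give another group buffer alone.
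3. Plate all the inocula to verify that the strains were delivered at equal viable counts. A few cells make up a large share of such a small dose.
4. Record survivors at intervals of 2–6 hours for about four days, then compare labelled with unlabelled at each dose by log-rank test.
5. Repeat any comparison that differs only at the reduced dose, again with same-day injections and plating. If matching the counts removes the difference, do not describe the labelled strain as weakened.

Should the difference hold, report low-dose attenuation and try another labelled construct. You would need complementation before blaming the interrupted gene. Should the curves overlap at both doses, state that you detected no effect of labelling on survival over that range, and start imaging within it.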